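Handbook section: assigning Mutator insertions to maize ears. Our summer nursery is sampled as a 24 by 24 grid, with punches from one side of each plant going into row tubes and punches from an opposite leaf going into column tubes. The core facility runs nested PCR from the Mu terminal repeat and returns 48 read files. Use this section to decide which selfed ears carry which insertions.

These reads come from many PCR cycles, which compound small differences between junctions. One end of an insertion may yield thousands of reads and the other none, yet that pattern recurs in each pool containing it.

1. Check the Mu bases beyond the primer and require alignment near the junction, to exclude mispriming.
2. Shift reverse-read starts eight bases left and sum both ends, because they flank one nine-base duplication.
3. Keep one-ended and weak sites. Demanding both junctions or typical abundance loses real insertions even with deep sequencing.
4. Multiply counts by mean pool total over that pool's total, to correct for depth.
5. Set a low floor from unrelated pools, since other insertions' counts are no guide.
6. Call sites above the floor in exactly one row and one column. This is the deciding test, because somatic sectors seldom reach opposite leaves. Tolerate unequal counts.
7. Mark single-axis sites probably somatic and ubiquitous sites ancestral. Genotype those in several rows and columns, whose owners are ambiguous.
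8. Test kernels, including those from weak and one-ended calls, because only progeny prove transmission.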